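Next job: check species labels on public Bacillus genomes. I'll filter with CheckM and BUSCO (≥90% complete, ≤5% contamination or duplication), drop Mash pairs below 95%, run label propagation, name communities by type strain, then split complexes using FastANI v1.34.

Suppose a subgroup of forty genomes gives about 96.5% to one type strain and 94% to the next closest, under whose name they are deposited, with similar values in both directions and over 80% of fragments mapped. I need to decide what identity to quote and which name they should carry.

The two identities lie on opposite sides of the usual 95–96% species boundary, so the question is whether any step could have manufactured the 2.5-point gap between them.

FastANI is approximate, and an estimate near the boundary can land on the wrong side. For reasonably complete genomes at this similarity, however, it usually differs from alignment-based ANI by roughly a few tenths of a point. Bringing 96.5% below 95% would take an error of 1.5 points, and reversing the ranking would take opposing errors of about 1.25 points each. Reciprocal agreement and over 80% of fragments mapped make serious distortion from fragmentation or a small shared region unlikely. The CheckM and BUSCO filters admit some missing or foreign sequence, but missing sequence mostly reduces coverage, and a few percent of contamination cannot plausibly shift the average that far across forty genomes.

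The Mash cutoff also does more than save computation, since it can remove borderline links and so change the communities that label propagation finds. That could mislead if names rested on community membership alone. Here the subgroup has been compared directly with both type strains, and clustering does not alter those identities. The deposited names do not enter the calculation either, and forty matching labels can easily reflect an inherited identification or the poor resolution of 16S within Bacillus complexes.

The forty genomes should carry the current valid name of the species whose type strain they match at 96.5%, with their deposited labels flagged as misassignments. The identity to quote is about 96.5% ANI by FastANI v1.34, together with the range across the subgroup, the mapped fraction, the type-strain accession and the contrasting 94% to the type strain of the deposited name. Full alignment is not needed to make this call.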